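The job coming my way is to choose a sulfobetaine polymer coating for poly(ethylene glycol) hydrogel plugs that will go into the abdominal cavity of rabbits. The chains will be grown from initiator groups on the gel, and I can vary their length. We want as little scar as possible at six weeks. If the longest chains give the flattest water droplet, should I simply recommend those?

I should not let the droplet decide. With another zwitterionic polymer, PMPC, on poly(vinyl alcohol) in the mouse abdomen, a perfectly wetting micrometre brush gives capsules several times thicker than bare gel does. A nanometre brush there prevents encapsulation at 40 days with little change in wetting. My materials and species could behave differently, but if they follow suit, I would be recommending extra scar.

I will add free initiator to make a short-chain candidate, implant both lengths beside bare and initiator-only plugs for six weeks, and recommend only what improves on bare gel in capsule frequency and thickness.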